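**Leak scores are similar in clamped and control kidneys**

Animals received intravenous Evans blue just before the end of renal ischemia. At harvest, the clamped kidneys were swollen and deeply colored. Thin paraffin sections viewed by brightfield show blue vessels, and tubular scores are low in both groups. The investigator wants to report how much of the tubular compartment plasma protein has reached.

**Likely cause:** Escaped dye can be undetectable in these sections, even without counterstain, so low scores do not exclude widespread leak.

**Remedy:** Immunostain for albumin, with peroxidase quenching and no-primary and chromogen-only controls on injured tissue. Report, by zone, the percentage of tubules with stained lumens or diffusely stained cytoplasm. Disregard vessels and small reabsorption droplets. Use whole-organ color to confirm leak, and read blue red cells as blood that entered during reperfusion. This effect is only thinly documented, so verify it on adjacent immunostained and unstained sections.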